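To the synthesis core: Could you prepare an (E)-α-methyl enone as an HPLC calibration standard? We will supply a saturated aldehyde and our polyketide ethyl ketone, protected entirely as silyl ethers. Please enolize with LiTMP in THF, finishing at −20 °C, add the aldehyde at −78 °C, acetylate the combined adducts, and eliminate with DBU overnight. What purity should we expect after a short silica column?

Thanks for the details. Degradation during the aldol is a common concern with remote acetates or carbonates, but your ketone carries neither.

Our question is about combining isomeric intermediates and expecting a single compound from them. A reaction that destroys stereocentres can still be sensitive to their configuration, so the history of a mixture may show in the product. Your finish at −20 °C probably changes the enolate's geometry or aggregation, giving a different set of aldol diastereomers that eliminate with different selectivities. A short column could leave the resulting Z enone in your standard. If you weighed that as pure E and calibrated on the resolved E peak, you would overestimate E in every sample.

Although that mechanism is unproven, enolization temperature can decide the alkene ratio two steps later. Above −30 °C, budget for about 25% Z, a rough figure resting on few substrates. Neither recooling nor extra DBU can be relied on to remove it.

We propose adding 2 equivalents of LiTMP at −78 °C, stirring for 30 minutes, and warming only to an internal −50 °C for 20 minutes. We would then recool to −78 °C, add 1.5 equivalents of aldehyde, and continue as requested. This should give excellent E selectivity. Before releasing the standard, we will integrate the β-vinyl signals and confirm E by an NOE between the α-methyl and γ-protons.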